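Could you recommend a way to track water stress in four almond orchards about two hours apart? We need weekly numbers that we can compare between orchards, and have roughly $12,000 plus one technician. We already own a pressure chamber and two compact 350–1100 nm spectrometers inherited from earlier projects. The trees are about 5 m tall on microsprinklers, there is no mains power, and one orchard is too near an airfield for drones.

Use your pressure chamber to measure midday stem water potential. It is the standard for almonds, needs no power, and compares well between orchards once adjusted for weather. I'd leave the spectrometers out, since getting above 5 m trees is awkward and canopy differences would confound the readings.

1. Tag eight to ten healthy interior trees per orchard, of the same variety where possible, and use them all season.

2. Visit one orchard per day, measuring between about 1 and 3 pm. The drive rules out two in that window, and this leaves a spare day. Keep visits at the same point in the irrigation cycle, ideally just before watering.

3. Seal a shaded leaf near each trunk in a foil bag for at least 10 minutes, preferably 30. Cut it and measure immediately, still bagged, raising the pressure slowly near the endpoint.

4. Record air temperature and humidity, look up the fully watered almond baseline in the University of California tables, and report each orchard's mean departure from it. As a guide to raw readings, −6 to −10 bar is well watered, −10 to −14 is mild stress, −14 to −18 is moderate, and beyond −20 is severe.

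5. Allow roughly $1,000 for a gauge check, seals, bags, nitrogen and a handheld humidity meter, $2,000 for battery-powered irrigation loggers or flow meters, and $6,000 for mileage. Keep the rest in reserve, and carry spare gas and gaskets so a leak doesn't waste a trip.

If four days of driving a week is too much, put the money into trunk microtensiometers with solar cellular loggers instead. They give daily water potentials, but you'd afford only about two trees per orchard and should check them against the chamber every few weeks. Soil moisture probes are the better addition if you mainly need to know how deep each irrigation goes, while free Sentinel-2 imagery helps you choose representative trees.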